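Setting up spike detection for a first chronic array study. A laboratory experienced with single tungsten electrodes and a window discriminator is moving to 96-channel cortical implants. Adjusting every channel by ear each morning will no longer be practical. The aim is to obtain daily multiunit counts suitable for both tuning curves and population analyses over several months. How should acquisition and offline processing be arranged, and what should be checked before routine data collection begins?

Save continuous broadband from every channel and detect spikes offline with an automatic threshold scaled to each channel's noise. That replaces the morning adjustment and lets you reprocess the whole study consistently.

- Acquire at 30 kHz and 16 bits, about 21 GB per hour, with task events on the same clock.
- Filter at 300 to 6000 Hz, forward and backward, then subtract the median of the working channels.
- Estimate noise as the median absolute voltage divided by 0.6745, which limits the influence of spikes.
- Detect negative crossings at 4.5 times that noise, with a 1 ms dead time. A multiplier of 3.5 gives more counts but admits more noise.

Before routine collection, measure noise in saline, verify the channel map and event timing, and run all stimulus and reward equipment to expose artifacts. Use a few pilot sessions to inspect snippets, set a rule for rejecting array-wide events, and confirm that odd and even trials give similar tuning.

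Shared background can survive median subtraction and inflate count correlations despite normal snippets, so compare each pair's fraction of crossings coinciding within ±0.5 ms with chance (rate times 1 ms). If the excess is widespread, try ZCA whitening across channels before thresholding, estimating covariance with spikes excluded. Start at 6 times the whitened noise and check that coincidences fall while rates and waveforms hold. Then freeze the settings.

Recalculate thresholds daily, logging noise, spike amplitude and baseline rate, because changing noise alone shifts counts. The neurons on a channel also change, so normalize within sessions before pooling. Add spike sorting only if you need claims about individual cells, and keep the audio monitor, which remains excellent for finding faults.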